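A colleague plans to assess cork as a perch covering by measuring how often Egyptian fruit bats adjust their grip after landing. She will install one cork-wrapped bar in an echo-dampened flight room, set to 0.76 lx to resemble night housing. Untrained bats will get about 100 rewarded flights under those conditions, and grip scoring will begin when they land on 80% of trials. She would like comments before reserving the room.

Teach the bats to land at 28 lx before asking them to do it at 0.76 lx. Night lighting seems the natural choice for a nocturnal echolocator, but inexperienced Egyptian fruit bats don't reach 80% under it in the number of flights proposed. She could use up her booking with no animal ready for scoring, and might wrongly blame the cork.

She should first choose a bar position that suits the cameras and secure it there. Each bat then trains at 28 lx until it lands on 80% or more of its trials for two days in succession. About 90 further lit flights should follow, since it remains unclear whether bats can make the change as soon as they pass. She can then lower the light to 0.76 lx and retrain to the same criterion, which bats with this preparation soon recover.

The bar must go back in precisely the same place whenever the covering is cleaned or replaced. Trained bats depend on its remembered location, and in dim light a displacement of 15 cm leaves them landing only about half the time. Even with the bar undisturbed, she should allow about five trials for every four landings and expect more repeat approaches than under the brighter lamps.

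Should progress stall, she can start a few naive bats at each level, track up to about 100 trials each, and transfer the lit ones that pass. Early failure in both groups would be a reason to examine the bar and the reward. Equal success among dim starters would let her drop the lit phase, while qualification by lit starters alone would mean keeping it for all. More lit flights or gradual dimming are worth trying for a bat that falters after transfer, without any assurance of success.

I recommend reserving the room once the lit phase and dim retraining are in the schedule.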